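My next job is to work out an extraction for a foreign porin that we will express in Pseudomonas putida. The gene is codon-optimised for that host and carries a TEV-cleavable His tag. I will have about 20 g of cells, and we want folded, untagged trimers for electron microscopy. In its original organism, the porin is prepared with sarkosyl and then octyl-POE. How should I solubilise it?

Poor translation in a new host would be the standard fear, but the codon optimisation should take care of rare codons. I am less comfortable about carrying a sequence of treatments into a different membrane. A clean-up step can affect whether the target dissolves later, and its harmlessness in one organism says little about the next.

For me, that step would be removing the inner membrane with sarkosyl. In E. coli, it can leave a foreign porin insoluble in detergent that works on untreated membranes, despite a successful native-host protocol. I might likewise lose most of my protein to the pellet and wrongly decide that P. putida misfolds it. That is only a suspicion, as the evidence concerns one porin in another host and nobody knows the mechanism.

A small comparison should settle it. I'll take total membranes with and without sarkosyl treatment, and rotate portions overnight at 4 °C in 1% octyl-POE, 1% SB3-14 or 5% Elugent. After an hour at 100,000 × g, I'll blot equivalent amounts of every fraction, sarkosyl wash included. If pretreatment costs recovery, I'll extract directly and rely on chromatography for purity. Whichever detergent wins must also pass a small TEV digest, because SB3-14 can inactivate the protease.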